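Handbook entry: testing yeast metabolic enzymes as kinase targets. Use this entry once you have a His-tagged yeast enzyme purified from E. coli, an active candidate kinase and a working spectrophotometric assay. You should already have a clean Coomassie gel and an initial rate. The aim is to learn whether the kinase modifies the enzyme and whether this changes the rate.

1. Dialyze the enzyme and save an untreated aliquot. Bacterial Ser/Thr kinases may already have phosphorylated and activated it, so simply adding your kinase could show little. How often this happens is unknown, so continue unless intact mass spectrometry shows no modification.
2. Treat with lambda phosphatase in its buffer with 1 mM MnCl₂ for two hours at 30°C, raising the dose until the phospho-signal stops falling. This frees occupied sites. Carry a phosphatase-free mock to reveal handling damage.
3. Repurify, because leftover phosphatase would undo the next step.
4. Incubate a portion with kinase and 0.2 mM ATP in kinase buffer for one hour at 30°C. Include a kinase-dead control to separate catalysis from binding.
5. Compare untreated, mock, dephosphorylated and rephosphorylated enzyme. Divide phospho-signal by tag signal to correct for loading, and measure rates with equal protein.
6. Look for both readings to fall and then recover, since loss alone could mean damage. Recovery suggests that phosphorylation promotes activity. An unchanged rate after verified dephosphorylation means it is dispensable in this assay.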